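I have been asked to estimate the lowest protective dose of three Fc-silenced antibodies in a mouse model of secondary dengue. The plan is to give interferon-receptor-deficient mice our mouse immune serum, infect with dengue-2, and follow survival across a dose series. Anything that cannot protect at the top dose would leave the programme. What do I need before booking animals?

My estimate will describe an antibody against one particular serum. In these mice, some antibodies that fail against a mouse serum do protect against at least one human serum, so our exit rule could cost us a useful candidate.

I will first titrate our serum and three human sera on K562 cells, ideally all against dengue-1. Each antibody then goes in at 1,000 ng/mL, at peak enhancement and threefold above and below, beside strong and nonbinding controls. Infection under about half the serum-only level, anywhere the nonbinder fails, earns it a place. Failure everywhere, with the strong control working, sends it to the back of the queue. I will order the rest using both suppression and neutralization.

Next I need separate dose curves in mice for mouse and human serum, with nonimmune-serum and nonbinding-antibody groups. A lower dose under human serum might only reflect a milder challenge. I will report each estimate with its serum and volume, recommend antibodies that protect under both, and reserve those that protect under one.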